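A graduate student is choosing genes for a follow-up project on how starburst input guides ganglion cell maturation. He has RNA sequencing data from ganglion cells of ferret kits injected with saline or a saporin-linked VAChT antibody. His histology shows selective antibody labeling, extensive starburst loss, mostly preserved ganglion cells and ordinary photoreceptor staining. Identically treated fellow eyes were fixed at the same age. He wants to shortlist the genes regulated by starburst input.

Question 1. Why is his histology insufficient to call any gene starburst-regulated?

It omits horizontal cells, which such a conjugate can deplete as heavily as starburst cells while the populations he examined look reassuring. Antibody labeling reports binding in fixed tissue, whereas toxicity reflects what developing cells take up and tolerate.

Question 2. What should he do with the fellow eyes?

He should examine the full retinal depth in eccentricity-matched vertical sections, using ChAT, calretinin, Brn3a and DAPI. Above all, he needs a separate count of calretinin-positive horizontal cells bordering the outer plexiform layer. Using cells per millimeter and kits as replicates, he should compare 1 − (treated density / control density) across classes. Calbindin helps distinguish missing horizontal cells from reduced calretinin expression. Little is known about other regimens, so he cannot assume either loss or sparing.

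Question 3. How would heavy horizontal cell loss change the shortlist?

The genes would be candidates responding to a mixed retinal lesion. Calling any of them starburst-regulated would require reproducing its change with a separate, more selective manipulation.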